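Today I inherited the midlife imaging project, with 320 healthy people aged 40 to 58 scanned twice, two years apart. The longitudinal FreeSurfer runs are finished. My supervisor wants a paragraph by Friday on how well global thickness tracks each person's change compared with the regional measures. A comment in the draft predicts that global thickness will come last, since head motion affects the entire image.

That comment considers only the error. Motion can affect the whole cortex, but real thinning is correlated across regions too. Averaging keeps the shared part of each and shrinks the rest, to roughly similar degrees. My starting guess is therefore a middling rank or a little better.

I cannot get true slope variance, S, from our raw two-year changes, which will be mostly noise. I need similarly aged cohorts followed beyond four years with four or more scans. I will remove curved age trends, sex and scanner effects, then take the variance of slopes in percent per year.

For error variance, E, I need repeats taken days or weeks apart. I will halve the variance of their percentage differences.

Our timing makes reliability S/(S + E/2). I will calculate that for every measure under several pairings of source cohorts and report the range of ranks, since any single ordering is fragile.

The paragraph should lead with the larger problem. With two scans, two years and participants under sixty, I expect thickness reliability below about a quarter.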